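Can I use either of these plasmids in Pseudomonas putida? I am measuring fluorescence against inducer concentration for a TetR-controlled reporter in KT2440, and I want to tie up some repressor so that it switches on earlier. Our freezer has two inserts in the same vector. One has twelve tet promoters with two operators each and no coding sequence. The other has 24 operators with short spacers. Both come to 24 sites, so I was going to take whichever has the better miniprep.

One insert keeps its operators inside promoters, and that matters even without a coding sequence. In E. coli, spaced operators alone bind up TetR more effectively, perhaps because transcription initiation interferes with binding. Expect your operator-only insert to switch the reporter on at lower doses, at the cost of higher background and poorer fold induction. That ranking rests on limited evidence from another host, so transform both inserts and the empty vector separately. Titrate from zero to saturation with plenty of low doses, then choose by midpoint, background and fold induction.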